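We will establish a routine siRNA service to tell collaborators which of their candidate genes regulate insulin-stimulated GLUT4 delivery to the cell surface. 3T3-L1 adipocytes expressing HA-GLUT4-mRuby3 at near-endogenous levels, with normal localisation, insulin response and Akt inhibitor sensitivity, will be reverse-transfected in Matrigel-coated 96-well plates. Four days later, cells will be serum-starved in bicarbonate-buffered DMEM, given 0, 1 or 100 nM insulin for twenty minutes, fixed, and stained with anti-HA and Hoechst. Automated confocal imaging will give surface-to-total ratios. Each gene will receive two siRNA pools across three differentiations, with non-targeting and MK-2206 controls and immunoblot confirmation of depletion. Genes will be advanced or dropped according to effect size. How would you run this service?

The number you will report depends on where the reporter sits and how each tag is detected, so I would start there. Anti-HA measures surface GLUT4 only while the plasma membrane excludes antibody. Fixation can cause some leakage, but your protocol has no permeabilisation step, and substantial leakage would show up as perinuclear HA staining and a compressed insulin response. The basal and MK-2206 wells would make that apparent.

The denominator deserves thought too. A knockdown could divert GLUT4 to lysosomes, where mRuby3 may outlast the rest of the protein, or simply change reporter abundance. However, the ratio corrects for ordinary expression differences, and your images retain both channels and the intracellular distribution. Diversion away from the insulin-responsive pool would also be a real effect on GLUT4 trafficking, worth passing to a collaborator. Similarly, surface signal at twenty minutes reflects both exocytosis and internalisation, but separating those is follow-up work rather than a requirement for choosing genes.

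The immunoblots and paired pools cover failed depletion and most off-target effects, which leaves the reporter itself. Has anything shown that it responds to losing a gene as native GLUT4 does? Normal localisation and insulin response show that it travels properly with the machinery intact, and MK-2206 shows that it registers a strong, acute signalling block. Neither tests partial loss of a trafficking protein over four days. Even at near-endogenous expression, the reporter roughly doubles total GLUT4, and it carries two tags and its own promoter. A knockdown that depletes GLUT4 protein could also lower native surface levels while cancelling out of your ratio.

I cannot say how much these differences matter, but any blunting would be costly. A real regulator would show confirmed depletion, healthy controls and a small effect, and your collaborator would drop it for good. Confirming only hits would never expose that.

Before opening the service, I would knock down about ten known regulators, including Rab10 and Stx16, in reporter and parental adipocytes side by side, staining native surface GLUT4 in live, chilled parental cells with an antibody against its extracellular region. Use the reporter only if the effect sizes agree within replicate noise, and otherwise run the service on native GLUT4.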